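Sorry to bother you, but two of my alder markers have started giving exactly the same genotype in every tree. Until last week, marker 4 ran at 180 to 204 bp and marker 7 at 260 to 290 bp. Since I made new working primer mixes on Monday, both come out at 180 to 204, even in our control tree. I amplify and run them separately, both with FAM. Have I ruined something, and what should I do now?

Most likely your new marker 7 mix contains marker 4 primers, through a pipetting or labelling slip. Your DNA should be fine, and the stocks probably are too.

Set aside both of Monday's mixes, check the stock labels against the order sheet, and make fresh ones with new water and filter tips, opening one marker's tubes at a time. Run the control tree with old and new mixes, plus water blanks. If fresh marker 7 returns to 260 to 290 bp, you've solved it.

If it doesn't, check the plate map and sample sheet in case marker 4 is being loaded or imported twice. If those are right, reorder marker 7.

Then repeat the marker 7 reactions since Monday, and check any other mixes made that day. Your earlier results still stand.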